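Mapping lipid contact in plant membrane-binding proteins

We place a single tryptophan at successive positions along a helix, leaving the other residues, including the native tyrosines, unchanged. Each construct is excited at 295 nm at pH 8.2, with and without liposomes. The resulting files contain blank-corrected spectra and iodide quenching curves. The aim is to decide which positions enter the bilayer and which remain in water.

Measure a construct with no tryptophan before assigning any position. Tyrosines in proteins can ionize at this pH, and tyrosinate excited at 295 nm emits at 340-345 nm, so an inserted site can appear partly aqueous.

1. Match the control's concentration, pH and instrument settings to the samples, both with and without lipid. A liposome blank cannot reveal light emitted by the protein itself.
2. If the control's signal is negligible, analyse the series normally. Only this result justifies doing so, since mixed emitters can also give single bands and straight quenching plots.
3. If it emits, follow its 295 nm absorbance across pH beside free tyrosine. A rise near pH 8 points to tyrosinate, once contaminants and unfolding are excluded.
4. Regard subtraction of the control as approximate, because mutation can change the background.
5. Where background is appreciable, remake the constructs with 7-azatryptophan, excite at 310 nm and read near 380 nm. The analogue absorbs further to the red, which isolates the site.
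6. Verify that unlabelled protein shows no band there and labelled protein still binds lipid normally, so that the signal is both selective and relevant.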